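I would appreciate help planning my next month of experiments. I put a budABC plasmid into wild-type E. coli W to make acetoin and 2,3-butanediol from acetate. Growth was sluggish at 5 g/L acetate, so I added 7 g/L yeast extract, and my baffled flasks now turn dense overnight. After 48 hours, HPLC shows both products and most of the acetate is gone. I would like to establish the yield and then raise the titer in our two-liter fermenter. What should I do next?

Replace the extract before scaling up. It can produce dense cultures and nearly all your diol, even while acetate disappears. Flasks without acetate will reveal how much, but correcting the number will not improve conversion.

In week one, prepare strongly buffered mineral medium with trace metals, 5 g/L acetate and 1.15 g/L monosodium aspartate monohydrate. Include, in mg/L, thiamine 4.5, nicotinic acid 7.5, pantothenate 6.8, pyridoxine 1.75, riboflavin 0.53, biotin 0.075 and folate 0.05. Grow washed cells from OD600 0.5 at 30°C.

In week two, test a host missing ldhA and adhE beside yours. It may produce considerably more, even in baffled flasks.

In week three, find the smallest effective aspartate dose, including zero because the need varies by strain. Pair every dose with an acetate-free flask, subtract its summed diols, and divide by acetate consumed. Expect roughly 0.05 g/g.

In week four, passage twice in this medium and seed the fermenter with exponentially growing cells. Maintain pH 7 and repeatedly restore acetate to 4 g/L, adding no further aspartate.

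This accounting is indirect, so use labeled acetate if you need proof of carbon origin.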